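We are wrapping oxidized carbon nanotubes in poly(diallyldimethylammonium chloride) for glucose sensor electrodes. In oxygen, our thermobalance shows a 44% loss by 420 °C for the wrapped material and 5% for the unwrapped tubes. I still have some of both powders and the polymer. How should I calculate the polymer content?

Use nitrogen content, because subtracting those losses could overstate the polymer as much as two- or threefold. Wrapped tubes may burn with their coating, which an unwrapped blank cannot reveal. Wash out free polymer and nitrogenous residues, dry everything, and get replicate CHN analyses of both powders and your exact polymer. From the nitrogen mass percentages, polymer wt% = 100 × (N_wrapped − N_unwrapped)/(N_polymer − N_unwrapped). Evidence for early burning is indirect and comes from other coatings, so check yours: a result far below 39% would suggest that it occurs.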